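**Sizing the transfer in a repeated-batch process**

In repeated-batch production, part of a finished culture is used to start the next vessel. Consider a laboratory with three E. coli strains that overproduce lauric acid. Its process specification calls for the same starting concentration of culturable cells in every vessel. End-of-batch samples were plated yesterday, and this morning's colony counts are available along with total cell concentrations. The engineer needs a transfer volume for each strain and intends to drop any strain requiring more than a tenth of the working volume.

The required volume is

transfer volume = target CFU/mL × final working volume / donor CFU/mL.

Everything depends on the denominator, and this morning's counts cannot yet supply it. Cells stressed by fatty acid production may go on forming new colonies for about five days. If only half have appeared, the calculated transfer is twice too large. Since even closely related strains recover at different speeds, reading all plates together does not cancel the error. The engineer could discard the strain with the most survivors.

Obtain the denominator as follows.

1. Retain several dilutions from independent cultures on nonselective agar, with blanks and an inactive-enzyme control. If the plates have been thrown away, plate fresh samples of the same culture age.
2. Mark the colonies present after the first night at 37°C and record these numbers as provisional.
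3. Hold all plates at room temperature, guarded against drying, and record additions every day. Schedule no fewer than five days.
4. Continue until each strain has added no colonies on two consecutive days. This step matters most, because it separates how many cells recover from how quickly they do so.
5. Choose plates ending with roughly 30–300 colonies. Calculate donor CFU/mL = final colonies / (mL plated × dilution fraction).
6. Verify that the blanks remain clean and the control approaches one CFU per counted cell.
7. Calculate the transfer volumes, and only then apply the one-tenth limit.

Record time to plateau beside each volume. A slow strain may have either high or low survival, so neither measurement substitutes for the other. A membrane stain offers no shortcut, since intact cells may fail to form colonies.

The five-day guide has a narrow evidential basis, and the endpoint should be established again whenever the construct or harvest age changes. Overnight counts are suitable for sizing later transfers only where continued incubation proves to add nothing.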